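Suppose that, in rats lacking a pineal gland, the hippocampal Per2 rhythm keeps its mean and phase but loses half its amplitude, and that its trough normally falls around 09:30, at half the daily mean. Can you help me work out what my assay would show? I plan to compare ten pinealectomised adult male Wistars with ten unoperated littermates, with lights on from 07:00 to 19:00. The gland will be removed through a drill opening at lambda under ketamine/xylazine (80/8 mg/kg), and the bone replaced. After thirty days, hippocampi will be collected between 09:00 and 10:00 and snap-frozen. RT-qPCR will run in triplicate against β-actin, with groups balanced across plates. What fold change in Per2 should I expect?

Let's draw the normal rhythm with its daily mean at 1. The trough is 0.5, so the amplitude is also 0.5. If we halve that amplitude while keeping the mean and phase, the trough rises to 0.75. We are sampling both groups at their trough, so our ratio is 0.75 divided by 0.5. A roughly sinusoidal curve is almost flat there, and collecting half an hour either side shifts the values by less than one percent.

Now we ask what else separates the groups. Only one had anaesthesia and a skull opening, so those effects cannot cancel. To erase our difference, they would have to lower Per2 by a third a month later. The drugs are long gone by then, the acute stress and inflammation should have largely settled, and a clean approach at lambda does not enter the hippocampus. A residual effect that large is unlikely, although sham surgery would make attribution to the gland firmer.

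We are also assuming that β-actin cancels. Both groups are collected at the same hour under the same lighting, but any actin rhythm could itself be damped by pinealectomy. Halving a rhythm of, say, ten percent would move our ratio by only about five percent, which leaves the conclusion intact.

So we should expect Per2 to be about 1.5-fold higher in the pinealectomised rats, a ΔΔCt of about −0.58 with efficient amplification. That increase reflects a shallower trough, though this single time point would not by itself distinguish damping from a raised mean or shifted phase.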